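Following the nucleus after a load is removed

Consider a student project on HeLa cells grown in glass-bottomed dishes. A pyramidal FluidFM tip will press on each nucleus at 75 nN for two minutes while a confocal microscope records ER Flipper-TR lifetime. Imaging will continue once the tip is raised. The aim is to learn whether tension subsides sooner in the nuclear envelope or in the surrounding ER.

Before fitting any recovery curve, subtract each cell's last in-contact lifetime from its first lifetime after the tip is raised. Do so separately for the envelope, ER and contact site. With a pyramid at this force, expect positive differences, because lifetime goes up again after withdrawal. Ranking the regions by decays fitted from that moment would confuse this extra response with slow recovery.

To see the change, image repeatedly through the hold and immediately afterwards, with the same hold time and retraction speed for all cells. Acquisitions of 18 or 40 seconds catch it. Take later images too, since how long it lasts is not established. Judge each difference against the noise and trend during the hold. If lifetime was already climbing, include cells left indented for the same total time.

Sharpened cylinders avoid the increase, and a 1 µm aperture with a 50° bevel works. They deform the nucleus more, puncture at lower force and raise ER lifetime less. If the pilot shows an increase beyond noise and trend, accept those costs and compare the regions using a cylinder.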